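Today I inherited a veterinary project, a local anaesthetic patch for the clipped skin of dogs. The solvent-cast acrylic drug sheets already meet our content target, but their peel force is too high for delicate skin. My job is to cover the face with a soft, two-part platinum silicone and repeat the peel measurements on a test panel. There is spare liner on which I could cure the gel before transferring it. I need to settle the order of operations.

Transferring cured gel could leave it stuck to the dog, since it anchors poorly to acrylic. I should let it crosslink on the drug sheet itself. To get a complete cure, I will bring residual solvent below 1% and spread the degassed 1:1 mixture at 15–20 mg/cm², regarding 10 as marginal. Then I will heat it for 20 minutes at 80 °C. These settings are unproven for my drug, which might inhibit platinum or suffer from heating, so I will first check a small piece for peel residue, content and release.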